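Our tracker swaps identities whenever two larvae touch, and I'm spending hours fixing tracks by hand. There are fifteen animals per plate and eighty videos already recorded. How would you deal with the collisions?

I'd stop repairing identities and cut the tracks at each collision. For speed, turning and pausing, you rarely need to know which larva is which, and this can be automated for all eighty videos.

From the existing coordinates, flag frames where two centroids come within about one body length, or a blob exceeds roughly 1.5 times the single-larva area. Drop those frames plus a second or two either side, assign new IDs afterwards, and keep fragments longer than about 10 to 15 seconds. Average within each plate, weighting by duration, and use the plate as your replicate so that fragments don't inflate your n.

Check the results against a few videos you've already corrected by hand. Also compare the fraction of data discarded between groups, because faster or more clustered animals will lose more. Cutting particularly biases run lengths downward, so report turns per minute tracked instead.

If you do need complete individual paths, try TRex or idtracker.ai on two videos first, as larvae are hard to tell apart. Failing that, rejoin fragments by position and heading, and review only the ambiguous contacts.

For future recordings, use five or six well-spaced larvae per plate. Going from fifteen to five cuts the possible colliding pairs about tenfold.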